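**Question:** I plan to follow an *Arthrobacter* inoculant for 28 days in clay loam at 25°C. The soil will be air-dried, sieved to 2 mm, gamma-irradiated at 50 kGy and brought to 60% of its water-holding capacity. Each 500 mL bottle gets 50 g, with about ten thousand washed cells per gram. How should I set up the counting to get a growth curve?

**Best answer:** Your design relies on a harsh treatment having reduced something to nothing. Such treatments often leave a little, and favourable conditions can make that little count. Protein chemists meet this when a binding motif, supposedly ruined by mutation, still blocks its target when tethered to it, probably because the tether keeps its local concentration so high.

Your magnifier would be reproduction. Ten survivors per gram, doubling twice daily on dead biomass, would pass a million within nine days. You could plot a handsome curve without your strain dividing once.

Don't assume that 50 kGy sterilizes soil. *Deinococcus* can survive heavy doses in dry soil, though only testing will tell you about your batch. Rewet samples, incubate them and plate at intervals, keeping plates a week or more. If colonies appear, autoclave every bottle of moist soil shortly before inoculation, trying 20 minutes at 123°C, and retest.

Count from day zero, with replicate uninoculated bottles plated alongside through day 28, and check each colony type by strain-specific PCR. If the controls stay blank and the colonies are yours, ordinary nonselective counts will do.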